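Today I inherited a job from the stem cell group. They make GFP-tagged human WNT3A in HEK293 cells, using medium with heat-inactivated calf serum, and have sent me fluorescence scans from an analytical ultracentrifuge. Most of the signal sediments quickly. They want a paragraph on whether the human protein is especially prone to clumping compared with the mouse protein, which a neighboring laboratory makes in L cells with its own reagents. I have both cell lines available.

These scans arise from whatever the tagged protein joined during culture. Wnt3a carries a lipid that it can shield by binding serum afamin or by assembling with other Wnt molecules, and each form sediments at its own rate. The profile therefore reflects the serum as well as the Wnt. Serum inactivated at 56 °C supports less afamin complex, so their recipe alone might explain the apparent clumping.

My reference points come mainly from tagged mouse Wnt3a in L cells, where large assemblies account for about half the signal even with intact carrier. I will have to test whether the human protein behaves similarly.

1. Most importantly, I will put both lines on a single serum lot, prepared before culture as unheated, heated, and heated with purified afamin. Nonexpressing cells will supply blanks.
2. I will use low-fluorescence medium and spin it at 42,000 rpm and 20 °C. I will skip detergent and concentration, which could rearrange the complexes.
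3. After fitting c(s), I will standardize using s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). This needs my measured viscosity η and density ρ, the partial specific volume v̄, and the values for water at 20 °C, marked w.
4. I will provisionally label 7.0 S as afamin complex and 9.6 S as probable trimer. A 4.2 S peak in the blanks is albumin-associated. Bigger species get no masses, since their positions depend on dilution.
5. I will compare fractional areas. A 7 S share that drops with heating and returns with afamin would implicate the serum, and immunodepletion can verify that peak.
6. I will measure reporter activity per blank-subtracted GFP signal, and look for a shift toward 6.0 S on co-culture with cells secreting the Frizzled8 cysteine-rich domain. The mouse assemblies seem active and dissociable, so these may be too.

I will report a difference only if it survives matched serum, and even then I must note that the host cells differ.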